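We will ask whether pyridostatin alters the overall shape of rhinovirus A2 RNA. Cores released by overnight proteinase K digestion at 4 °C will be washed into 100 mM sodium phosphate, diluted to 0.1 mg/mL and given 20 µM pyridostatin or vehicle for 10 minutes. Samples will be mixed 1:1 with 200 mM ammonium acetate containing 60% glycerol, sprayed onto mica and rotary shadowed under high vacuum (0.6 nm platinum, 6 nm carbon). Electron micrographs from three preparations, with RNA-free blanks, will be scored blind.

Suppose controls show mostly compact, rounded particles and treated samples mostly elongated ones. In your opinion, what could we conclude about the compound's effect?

The two arms differ only in pyridostatin, so an artefact must either come from the compound or act differently in its presence. Proteinase K may leave peptides on the RNA, and overnight incubation and washing may nick or loosen it, but both arms inherit that material. Sodium phosphate screens charge and supports quadruplexes less strongly than potassium would. Ammonium acetate, although chosen for volatility, can stabilise quadruplexes, while glycerol mildly weakens base pairing. These set the conditions of the comparison without explaining a difference.

Spraying shears, mica adsorbs, and vacuum drying concentrates salts and flattens particles. Platinum adds a thin shell, and carbon supports the replica. Absolute dimensions will therefore differ from those in solution, but a nanometre or so of metal cannot turn a rounded particle tens of nanometres wide into a rod, and the controls show that drying alone leaves this RNA compact.

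Pyridostatin is also a cation. The RNA supplies roughly 300 µM nucleotide, giving about one drug molecule per fifteen nucleotides, so binding beyond quadruplexes is possible. However, sodium and ammonium outnumber the drug by more than ten thousand to one, making a wholesale change in adhesion to mica an unlikely explanation.

Finally, nonvolatile phosphate can leave deposits, and an aromatic compound can aggregate. To explain the result, such material would have to outnumber or replace the rounded cores, although the RNA exceeds the drug severalfold by mass and the phosphate is common to both arms. The RNA-free blanks test this directly, provided that they include pyridostatin.

With those blanks clear, the reasonable conclusion is that pyridostatin alters the overall organisation of the released RNA, shifting it from compact to elongated forms under these conditions. The images would not establish exact solution dimensions, that quadruplex binding is responsible, or that the same change occurs inside intact virions.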